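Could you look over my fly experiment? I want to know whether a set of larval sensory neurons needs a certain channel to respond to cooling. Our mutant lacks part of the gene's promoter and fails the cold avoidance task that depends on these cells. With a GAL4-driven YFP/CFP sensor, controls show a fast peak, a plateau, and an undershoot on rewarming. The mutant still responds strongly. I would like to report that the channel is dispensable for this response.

A mutant trace tests a gene's necessity only to the extent that its function is gone from the recorded cell. A promoter deletion can spoil behavior while leaving some function behind. In worm AFD neurons, for example, the late CO2 rise grows with a tax-2 promoter allele and disappears with a null. Whether your allele misleads in this way is unknown, so check it directly.

1. Cross the same driver and sensor into a true null, and image it alongside your mutant. This matters most, because the null is what tests requirement.
2. Check whether the driver, including any used for rescue, depends on the channel. Keep and genotype dim larvae, since choosing bright ones could discard null homozygotes.
3. Sequence both alleles, as recorded deletion boundaries can be wrong.
4. Measure resting brightness in every genotype. Lengthen exposures if the null is faint, and give each mutant controls at its own settings.
5. Record roughly 10–20 larvae per genotype over several days, including mock switches at constant temperature.
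6. Use control traces to set separate windows for the peak, plateau, and undershoot. For each, calculate (Rf − R0)/R0, where Rf is the mean YFP/CFP ratio in that window and R0 is the mean just before the relevant temperature change. An overall maximum would miss a lost plateau, and an average would mix rises with falls.
7. Before declaring a phase missing, confirm that a control-sized change would stand above the noise in that genotype.

Put most trust in defects that both alleles share. Anything surviving in the null suggests another pathway. If the alleles disagree, residual expression, other affected neurons, genetic background, or sensor level could be responsible. Restoring the channel only in your neurons would help distinguish these explanations.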